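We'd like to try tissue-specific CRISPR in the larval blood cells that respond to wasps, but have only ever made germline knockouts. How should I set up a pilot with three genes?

I'd cross a stock carrying HmlΔ-Gal4, UAS-Cas9 and a fluorescent marker to lines expressing two guides per gene. Check the Heidelberg collection at VDRC first, or clone guides against early shared coding exons into pCFD6 and insert them at one landing site. UAS-driven guides reduce editing outside the tissue, and moderately expressed Cas9 limits toxicity.

Hml switches off as lamellocytes mature, but edits made in their precursors persist, giving the protein time to decay. It misses lymph gland progenitors, so use an earlier srp-Gal4 if too many cells escape, checking for fat body expression. If lamellocytes are your main interest, also try Tep4-Gal4, which is active in both progenitors and lamellocytes. Check its efficiency with Cas9, and expect progenitor edits to reach other blood cell types too. Lamellocyte-specific drivers probably act too late.

Start by targeting something you can stain, such as Atilla, to measure the fraction of cells losing protein. Then run your three genes alongside Cas9 without guides and guides against an irrelevant gene, such as ebony, to control for cutting.

Raise crosses at 25°C and expose late second instars to Leptopilina boulardi for two hours. Score hemocyte counts and shape at 48 hours and encapsulation at 72 to 96 hours, aiming for 30 parasitized larvae per genotype in each of three replicates.

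Unlike your germline knockouts, these animals will be mosaics, and unedited cells can still build a capsule. Sequence amplicons from sorted hemocytes before trusting a negative, and confirm hits with independent guides or RNAi.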